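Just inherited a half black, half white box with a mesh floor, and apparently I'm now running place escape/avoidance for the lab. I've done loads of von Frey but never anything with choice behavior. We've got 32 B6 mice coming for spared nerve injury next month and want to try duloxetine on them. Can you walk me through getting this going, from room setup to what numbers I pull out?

Your von Frey skills cover most of it: you poke the injured paw whenever the mouse is on the black side and the uninjured paw on the white side, then measure whether it gives up the dark.

Use a quiet room, with the box on your mesh stand, a camera overhead and diffuse light of a few hundred lux over the white half. Pilot with spare mice, adjusting until they spend roughly 20 to 40% of their time there unstimulated. Settings that produce avoidance in males may fail in females, though how often is unclear, so pilot injured mice of each sex you'll use. If they don't avoid, try stronger or more frequent pokes.

I'd use eight shams on vehicle, twelve injured on vehicle and twelve injured on duloxetine, randomized within sex and blinded. Confirm hypersensitivity, then test each mouse once, around day 14. Acclimate them to the room for an hour and give duloxetine at 10 mg/kg intraperitoneally 30 minutes beforehand. Allow five minutes of exploration, then stimulate every 15 seconds for 30 minutes with a 0.4 to 1 g filament, chosen in advance. Aim for the lateral paw, where the spared sural nerve runs. Clean between mice and budget eight a day, mixing groups.

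Pull out percent time on white in five-minute bins, with last bin minus first as your main comparison, plus crossings to catch sedation. Injured vehicle mice should shift toward white, and effective duloxetine should reduce that shift. Check each sex before pooling: if its vehicle mice don't shift, its duloxetine result is inconclusive. An interval timer in one earbud makes the rhythm much easier.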